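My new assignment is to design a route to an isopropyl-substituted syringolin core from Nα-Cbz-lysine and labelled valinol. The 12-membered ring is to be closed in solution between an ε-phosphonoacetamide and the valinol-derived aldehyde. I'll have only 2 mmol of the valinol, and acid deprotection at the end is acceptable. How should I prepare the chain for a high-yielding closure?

I could promote folding by temporarily substituting either amide, but one borders the site of bond formation. Bulk so close to a reaction can take away more in access than it supplies in shape.

For me, the risky site is the valinol nitrogen. A 2,4-dimethoxybenzyl (Dmb) group beside the aldehyde can block closure outright, probably by hindrance. The evidence comes from a different side chain, but I won't gamble the label on that difference.

Dmb will go on the lysine ε-nitrogen. First comes reductive amination, with 1.3 equivalents of 2,4-dimethoxybenzaldehyde, NaBH₃CN and acetic acid in methanol overnight at 40 °C. Phosphonoacetylation follows, using 2 equivalents of the imidazolide. Only then will I commit the valinol, leaving its amide as NH for oxidation and closure.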